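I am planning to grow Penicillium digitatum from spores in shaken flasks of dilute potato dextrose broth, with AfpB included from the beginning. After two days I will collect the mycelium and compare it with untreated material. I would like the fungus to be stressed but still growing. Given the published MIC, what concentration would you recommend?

People usually take a modest fraction of the plate MIC, but here that can leave nothing to collect. In such flasks, at least one strain makes no measurable growth at MIC/16 and loses about 95% of its biomass at MIC/130, roughly 0.03 µg/mL.

Run a plate MIC beside four of your actual flasks, sharing spores and protein: untreated, MIC/4, MIC/32 and MIC/256. Weigh them at 48 hours. If MIC/4 yields enough, keep it. Otherwise, provided the control grows normally, try replicated halvings from the lowest inadequate dose. Scale up at a concentration that supplies enough mycelium.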